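When does a real event leave no trace? Fungal cell fusion is often counted through colonies bearing both parents' drug resistances. Some mutants fuse normally yet yield few colonies, probably because the fused cells stall or die before they can multiply.

Seeds of the Parkinson's protein α-synuclein are detected by the clumps that they start in cultured cells. Some genuine seeds give no signal, possibly because the cells divide faster than the clumps can grow. Each assay has a hidden second hurdle.

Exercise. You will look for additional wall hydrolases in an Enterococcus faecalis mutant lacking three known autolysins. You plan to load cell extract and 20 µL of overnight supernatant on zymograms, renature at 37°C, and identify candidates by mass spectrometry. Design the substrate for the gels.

Solution. Cutting corresponds to fusion or seeding, and the second hurdle is losing enough wall to leave a clear band. Dense cross-linking probably prevents this when cuts are few, so ordinary walls can suggest that nothing remains to be found.

This species has a muramidase that parental walls miss and autoclaved, less cross-linked cells reveal. Use the class A penicillin-binding protein mutant, ΔponA ΔpbpF ΔpbpZ, in your own background, as foreign walls may resist digestion. Harvest at OD600 about 0.3, wash and autoclave. Treat half with trichloroacetic acid and rewash, since losing wall polymers can either block or improve digestion. Cast each half at about 0.2% weight/volume, with matching parental gels.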